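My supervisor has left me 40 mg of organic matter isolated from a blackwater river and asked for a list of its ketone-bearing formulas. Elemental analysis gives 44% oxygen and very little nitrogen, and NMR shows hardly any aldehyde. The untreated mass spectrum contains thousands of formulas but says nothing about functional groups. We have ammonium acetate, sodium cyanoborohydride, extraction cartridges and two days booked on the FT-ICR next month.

I can turn the ketones into primary amines and look for the mass shift. My instinct is to flood the reaction, but labeling passes through a maximum. Going fivefold past it can roughly halve the nitrogen signal, and a single spectrum would not tell me which side I was on. The evidence is narrow and the mechanism unknown, so choosing the dose is my main experiment.

First, I calculate oxygen. A 2 mg portion holds 2 × 0.44 / 16 = 0.055 mmol. My central dose, 10 equivalents of ammonium acetate and 2 of cyanoborohydride, is therefore 42.4 mg and 6.9 mg. I will also run 2/0.4, 50/10 and reagent-free controls, all in triplicate.

Second, each portion goes into 1 mL of anhydrous methanol under argon. The ammonium goes in first and the hydride follows 30 minutes later. I will omit molecular sieves, which cost recovery for little benefit.

Third, I stir for 48 hours at room temperature, evaporate, redissolve at pH 2 and perform solid-phase extraction. Acidification belongs in the hood because hydrogen cyanide can escape.

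Fourth, I record negative-mode spectra and measure extracted nitrogen. I want the dose where that nitrogen and the nitrogen-containing share of intensity both peak, with nearly all new formulas containing nitrogen. If conversion disappoints, I can extend that dose to 168 hours, though I would lose more carbon and gain only modestly more identifications.

Fifth, I search for gains of 1.0316 Da per ketone, up to three. A product counts when its intensity ratio to the precursor exceeds the control ratio times a threshold. I will start at 1.5 and raise it until control-versus-control hits are below 1% of treated-versus-control hits.

Finally, I report an approximate lower bound, since leftover precursor can contain both unreacted ketones and ketone-free isomers. With aldehydes scarce, I can attribute the products to ketones.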